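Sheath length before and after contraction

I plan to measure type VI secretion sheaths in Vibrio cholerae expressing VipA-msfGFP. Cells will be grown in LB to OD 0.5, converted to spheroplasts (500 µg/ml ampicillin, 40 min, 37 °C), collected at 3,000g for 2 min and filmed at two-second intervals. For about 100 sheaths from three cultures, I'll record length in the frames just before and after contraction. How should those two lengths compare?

Each sheath should contract to roughly half its extended length. A 2 µm sheath, for example, should end up at about 1 µm.

The ratio comes from the structure of the polymer. During contraction, the VipA/VipB subunits rearrange so that each ring becomes wider and the spacing between rings falls by nearly half. The number of rings stays the same, so long and short sheaths shorten by about the same fraction. The contracted sheath will also look brighter per unit length, because the same GFP occupies less distance.

Might ampicillin leave the envelope-anchored machinery unable to work properly? It weakens the peptidoglycan, but the membranes that carry the anchoring complex remain, and the drug does not act on sheath subunits. Any impairment would mainly affect how many sheaths assemble or fire. You are measuring only those that do contract, and their shortening is set by subunit packing. The larger spheroplasts should allow longer sheaths, which makes the lengths easier to measure without changing the ratio.

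Contraction takes milliseconds or less, so it will appear as a single step between frames. ClpV then dismantles the contracted sheath over tens of seconds, so the first frame after contraction is the right one to use. For sheaths with both ends in focus, plotting contracted against extended length should give an approximately straight line with a slope near 0.5, consistent across your three cultures.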